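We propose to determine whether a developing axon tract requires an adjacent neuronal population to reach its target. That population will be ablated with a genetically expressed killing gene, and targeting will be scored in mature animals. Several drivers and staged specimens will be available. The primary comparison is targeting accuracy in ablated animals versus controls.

Removal will be quantified during axon growth, since mature specimens can overstate it. Signal persists for days in hid-expressing pupal fly T4 neurons, and the timing in our cells must be measured. For each driver, membrane GFP divided by neuropil counterstain will be compared with same-stage controls at matched positions, with loss confirmed by an independent label. We will select the driver leaving the least while preserving tissue structure. Unchanged targeting will support independence only for stages when the population was largely gone. If much persists throughout, we will draw no conclusion from it.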